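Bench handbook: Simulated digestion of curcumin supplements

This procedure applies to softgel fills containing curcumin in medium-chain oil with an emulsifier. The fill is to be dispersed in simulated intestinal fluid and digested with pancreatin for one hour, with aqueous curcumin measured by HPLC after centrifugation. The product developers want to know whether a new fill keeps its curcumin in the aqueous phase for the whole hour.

A compound can be aqueous at both ends of a digestion and largely elsewhere in between. In lipid-rich, medium-chain formulations, the decyl phenylalanine ester salt of tolfenamic acid enters dense oil and some precipitate within minutes, then mostly returns by an hour. This pattern is not established for curcumin, so check before claiming continuous retention.

1. Take aliquots just before pancreatin and at 5, 15 and 60 minutes. The middle two reveal what the ends cannot.
2. Add lipase inhibitor at once, so that each aliquot represents its stated time.
3. Use one spin setting throughout, such as 9,800 g for 15 minutes at 37 °C, because the spin determines what sediments.
4. Leave behind any oil lying on the pellet, since it could inflate the aqueous result.
5. Correct for dilution and replicate the run, so that added liquid or scatter is not mistaken for a dip.
6. Compare early values with both ends. One clearly below both shows a temporary loss.

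Base the retention statement on all four times, and keep an early aliquot in subsequent batches.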